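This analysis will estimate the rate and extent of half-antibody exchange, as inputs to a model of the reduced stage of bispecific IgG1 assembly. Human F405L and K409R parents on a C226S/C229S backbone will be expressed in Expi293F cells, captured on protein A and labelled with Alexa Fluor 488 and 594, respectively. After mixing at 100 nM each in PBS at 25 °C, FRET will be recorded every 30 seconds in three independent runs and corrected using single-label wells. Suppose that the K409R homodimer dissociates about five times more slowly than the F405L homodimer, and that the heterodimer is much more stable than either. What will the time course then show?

Let's start with whether the serine hinge is a fair stand-in for a reduced one. Both lack the inter-heavy-chain disulfides, leaving the halves held mainly by the CH3 interface, where F405L and K409R act. To mislead us, substitutions in a flexible hinge several nanometres away would have to change that interface appreciably, which is unlikely. Any halves separated during acidic protein A elution can only rejoin their own kind, since we prepare the parents separately.

Next we compare rates. As a rough illustration, take K409R dissociation at 0.001 per second and F405L at 0.005. With association constants around 10⁵ to 10⁶ per molar per second and free halves at several to tens of nanomolar, capture takes a few minutes, against about 17 minutes for K409R release. Sampling every 30 seconds would resolve the rise even if it were several times faster.

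Could re-formation of the parents slow things much? F405L releases halves faster, but these can only wait or re-pair until K409R supplies partners. If association is equally favourable for all pairings, free F405L halves outnumber K409R halves roughly five to one, so about five of every six released K409R halves enter a heterodimer. The observed rate is then about 0.8 times the K409R dissociation rate. The stable product hardly returns any halves, and the equimolar parents run out together.

We should therefore see a nearly single-exponential FRET rise, with a rate close to or slightly below that of K409R dissociation, rather than two phases fivefold apart. There may be a brief lag or small burst as the free halves adjust. With our illustrative numbers, the half-time is roughly 12 to 15 minutes. The plateau will represent nearly complete exchange, approaching 200 nM bispecific rather than the 100 nM expected from random pairing, and both rate and extent are reasonable inputs for the reduced stage at 25 °C.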